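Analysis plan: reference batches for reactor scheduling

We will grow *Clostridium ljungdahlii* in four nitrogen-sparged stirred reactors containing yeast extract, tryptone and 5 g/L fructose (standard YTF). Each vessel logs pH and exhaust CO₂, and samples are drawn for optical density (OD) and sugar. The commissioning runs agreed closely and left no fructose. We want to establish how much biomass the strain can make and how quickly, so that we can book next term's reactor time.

We will first establish whether the medium sets these values. Standard YTF supplies too little iron for this organism, so expect roughly 40% less biomass in twice the time. Iron-starved cells go on consuming sugar while building little biomass. They therefore finish their fructose, and do so reproducibly.

The main comparison will be YTF with and without 20 µM iron(II), supplied as 5.6 mg/L iron(II) sulfate heptahydrate.

1. We will calculate CO₂ transfer rate from the exhaust data and plot it alongside fructose. An exponential rise ending in a sharp drop indicates carbon exhaustion. A long plateau with sugar remaining will trigger nutrient tests, even if pH is falling.
2. A fructose-free vessel, inoculated without sugar carryover, will show whether any early peak comes from the complex ingredients.
3. We will double yeast extract and tryptone, separately and together. A postponed plateau suggests that they carry the scarce nutrient.
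4. Using one preculture, we will add candidate nutrients singly, including different iron salts at equal iron concentration to exclude counter-ion effects. If none helps, we will test pH and product inhibition.
5. If iron helps, we will add 0, 5, 10 and 20 µM and fit cumulative CO₂ at plateau onset, in mmol/L, as a + b × added iron. Runs without a plateau give only lower bounds. Background iron is approximately a/b, and the required supplement is (expected total CO₂ − a)/b. Assuming two CO₂ per fructose, that total is about 56 mmol/L.
6. We will confirm that the supplemented rate climbs until fructose is gone, and only then measure biomass and batch time for the schedule.

The expected gain rests on limited evidence from flasks, so we will verify the dose in these reactors and with each ingredient lot. It will then stay fixed, because iron also shifts products from acetate towards ethanol.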